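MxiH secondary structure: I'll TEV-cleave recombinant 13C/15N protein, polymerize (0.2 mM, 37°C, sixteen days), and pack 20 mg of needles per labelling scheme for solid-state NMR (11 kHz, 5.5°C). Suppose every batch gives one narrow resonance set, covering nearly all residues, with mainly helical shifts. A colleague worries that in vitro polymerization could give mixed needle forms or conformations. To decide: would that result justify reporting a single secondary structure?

Your colleague's concern is reasonable for a filament grown in vitro, but your spectra would test it directly. Carbon and nitrogen shifts are sensitive to backbone angles and local packing. Distinct needle forms would normally give doubled or multiple peaks, while a continuous spread of conformations would broaden the lines. To undermine a single secondary structure, a substantial population would need different backbone angles while giving the same shifts at nearly every residue, which is very unlikely. A minor form, roughly below 5–10% depending on signal-to-noise, could escape detection, as could packing variants with nearly identical subunits. Neither would change the secondary structure you report for the dominant form. Obtaining the same resonances from separate batches also argues against chance selection of different polymorphs.

I'd also consider whether the experiment sees only part of the protein, since cross-polarization favours rigid material and can miss mobile segments. That would matter if long stretches were absent, but near-complete coverage leaves little room for it. Any residual soluble monomer would contribute little to those spectra and would not affect your description of the assembled subunit. The few unobserved residues should simply be marked as unassigned.

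So yes, that result would justify reporting a single, mainly helical secondary structure for MxiH in these needles. Derive the helix boundaries and any loop or kink from the secondary shifts, supported by a dihedral prediction such as TALOS, and show representative linewidths and an overlay of the batches to answer your colleague. Describe the sample as needles polymerized in vitro, with no second conformation detected. A comparison with native needles would be needed only to extend the claim to those assembled by the bacterium.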